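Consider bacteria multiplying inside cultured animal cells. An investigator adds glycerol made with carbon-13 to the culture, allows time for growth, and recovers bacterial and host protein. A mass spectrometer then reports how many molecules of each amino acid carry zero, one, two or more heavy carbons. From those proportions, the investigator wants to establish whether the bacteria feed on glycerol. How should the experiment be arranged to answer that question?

A quick reading would equate unlabelled bacteria with bacteria that cannot use glycerol, overlooking the possibility that the tracer never arrived.

Label appears only if glycerol enters the host, reaches the bacteria and is converted into protein. Failure at any stage gives the same blank. For Listeria in J774A.1 macrophages, even 2.5 mM glucose can eliminate labelling of both partners, possibly by inhibiting host uptake. Healthy cells therefore do not guarantee delivery.

Glucose must be absent during labelling, yet its prolonged absence damages the host. Since a small supplement can defeat the measurement, the thing to reduce is the duration of withdrawal. The procedure follows from this.

1. Grow the host with glucose until infection.
2. Wash, then supply glucose-free RPMI containing 20 mM [U-13C3]glycerol and 2 mM glutamine. Exclude glucose from later changes. Dialysed serum is a reasonable but unproven safeguard.
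3. Stop after roughly six hours, and check host survival and bacterial numbers against a glucose-fed infection.
4. Measure the two protein fractions separately by GC-MS, and correct for natural abundance.
5. Let fᵢ be the fraction of molecules with i labelled carbons among n. An average molecule carries Σ(i × fᵢ) labelled carbons, so percentage excess is 100 × Σ(i × fᵢ)/n.

Two blank fractions leave delivery unproven and call for a glucose-free repeat alongside the wild type. Bacterial enrichment well above the host's suggests direct use, particularly with triply labelled aspartate, which Listeria synthesises itself. A mutant lacking glycerol catabolism should lose over nine tenths of that signal. A blank test strain suggests a strain difference only when host and wild type are labelled.

The glucose premise has thin support from one cell line, so test other systems with and without it. The calculation also misses unlabelled host glycerol and cannot give glycerol's contribution in glucose-fed cells.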